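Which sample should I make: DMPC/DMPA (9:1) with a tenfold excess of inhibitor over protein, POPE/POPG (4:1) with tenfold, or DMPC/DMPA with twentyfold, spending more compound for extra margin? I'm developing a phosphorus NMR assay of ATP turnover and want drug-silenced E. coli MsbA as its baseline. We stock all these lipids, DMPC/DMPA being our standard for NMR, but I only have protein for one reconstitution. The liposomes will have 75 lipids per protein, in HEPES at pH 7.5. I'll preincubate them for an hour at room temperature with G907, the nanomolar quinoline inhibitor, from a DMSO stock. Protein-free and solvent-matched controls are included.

The phosphorus spectrum will register ATP disappearing and phosphate accumulating. For that rate to mean silenced MsbA, G907 has to leave the DMSO stock, enter the bilayer, reach its transmembrane pocket and hold nearly every transporter inactive. The protein-free control accounts for spontaneous hydrolysis and the solvent match accounts for DMSO, but neither establishes that the drug can occupy its site in these particular lipids.

Could there simply be too little compound? At NMR protein concentrations, a tenfold excess should be far above a nanomolar dissociation constant, even with two sites per dimer. It already means ten drug molecules per 75 lipids, or about 12 mole percent if all of it partitions. Doubling that gives about 21 percent, which risks precipitation or a disturbed bilayer. If tenfold fails, access or affinity is the likelier cause, and a factor of two is unlikely to repair either.

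So the step I cannot take for granted is that nanomolar potency carries over to the chosen membrane. DMPC melts near 24 °C and DMPA raises the transition, so the standard mixture will probably be largely gel during a room-temperature incubation. Tightly packed chains could exclude a hydrophobic drug or slow its passage to the pocket. The short myristoyl chains could also shift the conformation of the helices that form that pocket, which warming would not necessarily cure. Good NMR behaviour says nothing about either risk, and partial inhibition would leave real turnover in the supposed baseline.

POPE/POPG has longer, partly unsaturated chains and headgroups much closer to those of the E. coli inner membrane. Its transition is lower, though still around 20 °C, so a cool room leaves little margin. Departing from the standard lipids should cost little, since the signals of interest are sharp lines from dissolved nucleotide and phosphate. I cannot guarantee complete silencing, but with one reconstitution this is the better bet.

I would make POPE/POPG (4:1) with the tenfold excess, keeping the hour's preincubation at about 25 °C so that the bilayer is fluid.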